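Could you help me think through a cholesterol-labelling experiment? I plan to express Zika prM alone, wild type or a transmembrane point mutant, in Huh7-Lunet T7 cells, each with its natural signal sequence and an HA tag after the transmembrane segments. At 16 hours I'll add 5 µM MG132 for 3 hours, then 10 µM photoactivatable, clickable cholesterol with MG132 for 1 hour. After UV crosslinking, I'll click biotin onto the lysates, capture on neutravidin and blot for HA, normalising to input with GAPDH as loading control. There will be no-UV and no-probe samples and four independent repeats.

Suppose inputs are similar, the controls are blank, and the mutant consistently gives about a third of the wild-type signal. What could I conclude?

Your ratio assumes that both proteins meet the same probe supply and are captured equally well once labelled. Uptake, UV exposure and click efficiency should largely cancel, since the cells and handling match, and similar inputs exclude a simple expression difference.

What might not cancel is the state of the protein. MG132 could preserve misfolded mutant that counts in the input but labels poorly. To explain your result alone, though, about two thirds of the mutant would have to be unavailable. With the natural signal sequence, similar inputs and only four hours of inhibition after sixteen of expression, that seems unlikely unless the substitution disrupts insertion. Matching band sizes and glycosylation would be reassuring.

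Crosslinking yield also depends on the neighbouring side chains. Removing a favoured target, such as tyrosine or an acidic residue, could reduce labelling without displacing cholesterol. That residue would have to supply most of the crosslinks, which is less likely with two helices available, but if you changed one of these, test a second mutation nearby.

You could conclude that prM contacts the cholesterol probe in cells and that the mutation cuts labelling by about two thirds, most likely by reducing cholesterol association. That does not establish a threefold affinity change or a specific binding pocket. Competition with unlabelled cholesterol would strengthen the case for specific binding.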